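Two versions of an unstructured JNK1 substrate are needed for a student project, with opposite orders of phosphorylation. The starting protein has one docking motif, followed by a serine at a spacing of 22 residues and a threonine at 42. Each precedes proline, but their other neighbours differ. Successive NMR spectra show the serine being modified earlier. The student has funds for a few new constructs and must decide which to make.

**Question 1. Would bringing the threonine nearer the motif make it react first?**

It probably would not. Proximity looks responsible only because the nearer site is also the serine. Over about 13 to 43 residues downstream, acceptor identity and flanking sequence dominate. Location matters chiefly when a site is upstream, where phosphorylation is very slow.

**Question 2. Which constructs should the student make?**

The student should give both sites the same flanks and build two versions, one with serine then threonine and one with threonine then serine. The serine should lead in each. Exchanging acceptors without matching the flanks could fail, because a favourably flanked threonine can outrun a serine.

**Question 3. How can the student tell whether it worked?**

The student should assign peaks with single alanine mutants, fit p(t) = 1 − exp(−kt), and confirm that both sites approach completion. The faster position should switch, and r = k_fast/k_slow should be measured in each version. This check matters because the evidence comes largely from one scaffold and other groups have had mixed outcomes.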